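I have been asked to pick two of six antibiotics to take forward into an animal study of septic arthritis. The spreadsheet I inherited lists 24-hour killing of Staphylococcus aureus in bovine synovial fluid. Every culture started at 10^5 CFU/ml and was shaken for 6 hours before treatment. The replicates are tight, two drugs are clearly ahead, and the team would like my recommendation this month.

My ranking probably covers only 5–30 µm aggregates, the size expected at 6 hours. Infected joints can also contain visible clumps, which take about 9 hours in culture and might reorder the drugs. Labs do not all see that timing, so I will first image a time course with our isolate, fluid lot and plates. Then I will retest all six, dosing once at confirmed microscopic size and separately once clumps show. I will calculate killing from dispersed counts against each load at dosing, and favour drugs that work at both sizes.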